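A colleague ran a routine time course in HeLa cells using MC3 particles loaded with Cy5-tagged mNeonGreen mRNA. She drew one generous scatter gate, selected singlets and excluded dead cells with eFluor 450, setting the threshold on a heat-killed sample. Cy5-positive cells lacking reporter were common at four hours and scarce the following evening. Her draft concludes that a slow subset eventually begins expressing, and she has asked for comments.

**Review**

The conclusion needs another check, because the slow subset may have died. Lipid nanoparticles can quickly produce damaged cells that hold plenty of cargo but scarcely express it. Under conditions like these, eFluor 450 can leave roughly half of them in the live gate. Bright staining of heat-killed cells does not show that it detects this injury.

Most importantly, she should back-gate the early Cy5-positive, reporter-negative events and look for a cluster with lower forward scatter than untreated cells. She should then repeat both time points, staining unfixed cells with propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer. After 15–30 minutes in the dark at room temperature, she should dilute with that buffer and acquire unwashed.

Non-expressers in the shifted, stain-positive cluster should be reported as damaged, with their own frequency, uptake and expression. Delay remains possible for unstained cells with normal scatter. She also needs absolute counts at both times, since losing damaged cells raises the expressing percentage even if none catches up.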